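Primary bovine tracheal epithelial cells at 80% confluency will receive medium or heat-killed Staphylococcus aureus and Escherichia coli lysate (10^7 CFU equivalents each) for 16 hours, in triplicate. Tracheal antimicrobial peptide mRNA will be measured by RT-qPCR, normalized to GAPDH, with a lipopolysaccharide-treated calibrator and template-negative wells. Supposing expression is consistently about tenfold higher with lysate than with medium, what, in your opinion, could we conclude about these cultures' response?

The tenfold figure is a ratio of peptide mRNA to GAPDH mRNA, compared between treatments, so it matters what else differs between the wells. The lipopolysaccharide calibrator divides both groups by the same number and cancels. GAPDH cancels only if its abundance is unaffected by treatment, and bacterial stimulation can alter glycolytic gene expression.

To create the whole result, however, GAPDH would have to fall tenfold relative to the peptide transcript with no real induction, a delay of about 3.3 cycles at equal RNA input. That is implausible for an abundant transcript in intact cultures after 16 hours with killed bacteria. A shift of up to roughly twofold is more realistic and would leave a five- to twentyfold induction. Inflammatory stimulation also tends to raise glycolysis, which would understate the response. The raw GAPDH cycle values will reveal any large shift.

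The treated wells also receive bacterial nucleic acids. These should not amplify with specific bovine primers, and any that survive washing would dilute both host transcripts equally, so this error does cancel. Tracheal antimicrobial peptide is, moreover, a beta-defensin known to be inducible through Toll-like receptor and NF-κB signalling, making a real increase the natural explanation.

These cultures can therefore be concluded to respond to the combined bacterial preparation by raising tracheal antimicrobial peptide mRNA about tenfold at 16 hours. The result describes transcript abundance in response to the mixture, leaving open each organism's contribution and the amount of peptide secreted.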